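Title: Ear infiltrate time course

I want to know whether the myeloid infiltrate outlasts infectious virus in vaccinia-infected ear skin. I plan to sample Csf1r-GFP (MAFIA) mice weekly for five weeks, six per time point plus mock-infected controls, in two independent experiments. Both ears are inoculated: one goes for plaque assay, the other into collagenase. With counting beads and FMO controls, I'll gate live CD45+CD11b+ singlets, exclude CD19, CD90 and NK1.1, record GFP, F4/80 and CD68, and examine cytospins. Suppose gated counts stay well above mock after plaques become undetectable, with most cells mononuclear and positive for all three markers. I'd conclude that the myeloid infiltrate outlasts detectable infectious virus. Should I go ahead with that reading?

The first thing I ask is what these markers can identify. Csf1r-driven GFP, F4/80 and CD68 don't cleanly separate macrophages from monocytes and some dendritic cells, and granulocytes can carry some of them too. That would undermine a claim about macrophages specifically, but your claim is only that the cells are myeloid. CD11b gating, lymphocyte exclusion and cytospins support that well. The MAFIA suicide construct needs its dimerising drug, so I wouldn't expect unintended depletion.

Could resident cells explain the signal? Normal ear skin contains plenty of myeloid cells, but the mock group supplies that baseline and accounts for the inoculation injury. Local proliferation could contribute to the excess, though infiltrate in its ordinary descriptive sense doesn't require continuing recruitment. Beads avoid the distortions of percentages. Inflamed or scarred skin may digest differently, but I doubt that would create a large, sustained excess. Autofluorescence could inflate the GFP signal, yet the identification doesn't depend on that channel alone.

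On the virus side, plaques and cells come from different ears. Both are inoculated and share one immune system, so this is a reasonable comparison across groups of mice. Weekly sampling blurs the exact clearance date, but it can establish the order if counts stay high at later visits. A negative plaque assay leaves room for viral DNA, antigen or a little infectious virus below the detection limit. That would matter if you claimed the infiltrate sustains itself without virus, but you say detectable infectious virus, which is what the assay measures.

I'd go ahead as planned and, given that result, use the reading as worded. I'm fairly confident the risk of being misled is low, because the remaining uncertainties concern cell subtype, origin and the cause of persistence, none of which you claim to settle.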